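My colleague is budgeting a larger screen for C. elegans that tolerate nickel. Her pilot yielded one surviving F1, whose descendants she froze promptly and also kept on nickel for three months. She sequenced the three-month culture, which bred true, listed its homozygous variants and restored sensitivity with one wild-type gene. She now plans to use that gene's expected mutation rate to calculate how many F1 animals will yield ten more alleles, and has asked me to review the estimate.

The estimate assumes that one hit lets an F1 survive, which neither true breeding nor rescue establishes. Her founder could have carried two recessive loss-of-function mutations, each heterozygous. Months on nickel could fix the one that protects as a homozygote while its partner, in an essential gene, was purged. Founders needing two hits would be far rarer than she predicts. She should sequence the earliest freeze and the parent, retaining heterozygous variants, including those missing later. If the recreated leading allele fails as a heterozygote, she should test pairs before setting the budget.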